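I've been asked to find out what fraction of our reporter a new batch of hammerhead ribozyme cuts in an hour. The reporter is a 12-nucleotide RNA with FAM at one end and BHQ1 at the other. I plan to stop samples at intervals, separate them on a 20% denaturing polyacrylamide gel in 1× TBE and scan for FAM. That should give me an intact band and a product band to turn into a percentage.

First I need to know how bright each band is per molecule. On this kind of gel, an intact FAM–BHQ1 12-mer can be over half as bright as its product. If I assumed sevenfold quenching, half cleavage would look like about 20%. Raw intensities would put it near 60%.

So I'll run from time zero to the plateau, load equal amounts, scan unstained and subtract background. No-enzyme and inactive-ribozyme lanes will locate the intact band. My brightness factor f is final product intensity divided by starting intact intensity, or by the drop in intact intensity if some probe survives. Fraction cleaved is then P/(P + f × S), with P the product signal and S the intact signal. That denominator should stay roughly level across lanes.

Why would a quenched probe glow? Electrophoresis might chemically modify BHQ1, or the gel might extend the RNA and hold dye and quencher apart. Neither explanation is established, and my calculation is the same under both. I'll measure f on this gel and apply it to the one-hour sample.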